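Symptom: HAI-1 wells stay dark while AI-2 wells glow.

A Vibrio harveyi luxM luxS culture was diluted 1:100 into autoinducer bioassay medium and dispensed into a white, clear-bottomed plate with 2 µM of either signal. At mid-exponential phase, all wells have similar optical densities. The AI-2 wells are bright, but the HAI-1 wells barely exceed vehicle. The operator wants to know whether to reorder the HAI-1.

Likely cause: Good HAI-1 can give just 0.1% or so of the AI-2 light under these conditions. Expecting comparable responses overlooks the empty receptors, which continue phosphorylating the shared relay and hold LuxR down. The strain still makes CAI-1, but probably has too little this early.

Action: Test the reagent with a partner signal before replacing it.

1. Confirm that the vial contains D-HAI-1, since the L-isomer is essentially inactive.
2. Prepare wells with vehicle, 0.1 µM HAI-1, 0.2 µM AI-2, and both. Keep AI-2 low, because its response levels off above about 5 µM.
3. Read in mid-exponential phase and divide blank-corrected light by optical density to obtain R.
4. Keep the stock if R(both) reproducibly exceeds R(HAI-1) + R(AI-2) − R(vehicle). Expect about twice the light of AI-2 alone.

Limits: Not every lab sees so large a gap, so check your own cultures early and late. Strong overnight induction may involve accumulated CAI-1. That explanation is unproven, but you can test it in a triple synthase mutant with and without CAI-1.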